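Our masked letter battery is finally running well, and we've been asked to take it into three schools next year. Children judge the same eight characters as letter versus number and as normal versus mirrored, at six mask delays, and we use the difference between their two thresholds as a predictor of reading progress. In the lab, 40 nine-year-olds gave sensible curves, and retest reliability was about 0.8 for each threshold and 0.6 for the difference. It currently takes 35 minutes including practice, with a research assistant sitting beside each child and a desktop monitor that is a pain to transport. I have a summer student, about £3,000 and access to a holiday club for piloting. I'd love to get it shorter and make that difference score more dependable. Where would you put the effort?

I'd put most of the effort into adaptive testing and two short sessions. Your figures imply that the thresholds correlate at about 0.5, so 0.6 is what you'd expect for their difference. Doubling the useful information would bring it to roughly 0.75.

1. Have the student simulate shorter procedures from your 40 children's data. Try QUEST+ with priors from those fits, a constrained slope and 50 to 60 trials per task, since fixed delays waste trials at floor and ceiling.
2. Average two 12 to 15 minute sessions on different days, alternating short task blocks so that fatigue affects both thresholds equally.
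3. Make practice a game with a pass criterion, and add 10 to 15% easy trials to detect inattention. Check for characters whose mirror images children misjudge even unmasked.
4. Spend about £2,000 on two identical 120 Hz or faster laptops, with button boxes and headphones, and verify timing by photodiode. Recorded instructions should let one assistant supervise two children.
5. Check your existing errors by character. If the mask hides, say, the numbers better, answering "number" on seeing nothing helps only that task, so the difference could partly reflect guessing strategy. If errors look lopsided, run a present/absent pilot at intermediate delays and adjust each character's contrast until detection is similar, keeping those settings for both tasks.
6. Use the remaining money to retest 40 or more holiday club children a week apart, under classroom conditions.

If schools allow only one visit, run about 20 minutes and expect reliability to stay nearer 0.6. Either way, also enter both log thresholds as separate predictors of reading, which tests whether their difference is really the best summary.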